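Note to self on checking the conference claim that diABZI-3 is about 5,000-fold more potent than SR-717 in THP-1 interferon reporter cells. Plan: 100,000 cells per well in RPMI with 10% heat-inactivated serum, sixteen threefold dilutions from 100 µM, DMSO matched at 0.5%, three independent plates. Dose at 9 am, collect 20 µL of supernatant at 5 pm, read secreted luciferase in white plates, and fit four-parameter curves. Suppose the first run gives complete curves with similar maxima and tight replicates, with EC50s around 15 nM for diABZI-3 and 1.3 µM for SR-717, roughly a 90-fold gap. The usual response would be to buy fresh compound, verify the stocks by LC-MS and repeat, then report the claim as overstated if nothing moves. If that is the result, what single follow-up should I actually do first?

Your gap is nearly 60-fold short of the claim, so if SR-717 is behaving, diABZI-3 would need an EC50 near 0.26 nM. For a bad stock to explain that, about 98% of the compound would have to be missing. That is possible, but it's a poor first bet without a history of mishandling. Your dilutions reach about 7 pM, so the range is adequate, and tip carryover would tend to make diABZI-3 look more potent. DMSO is matched, and complete curves with similar maxima argue against toxicity or a badly anchored fit.

Serum binding could affect the compounds unequally, but 10% serum is ordinary for these cells and you have no indication that the speaker used less. Depletion by binding to STING also looks weak. Assuming 200 µL per well, 15 nM supplies about 18 million molecules per cell, far above typical signaling protein abundance.

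Both compounds also get eight hours, but that doesn't mean they get equally close to equilibrium. STING is intracellular, and SR-717 is a small molecule, whereas diABZI-3 is a much larger, polar, tightly binding dimer. At micromolar concentrations, even modest permeability can supply enough ligand quickly. At subnanomolar concentrations, entry and accumulation on the target could take many hours, with transcription and luciferase secretion still to follow. High doses would reach the plateau anyway, so you could get clean curves and matching maxima while understating diABZI-3's eventual potency. These reporters are commonly read at 18 to 24 hours, and fresh compound on your schedule would reproduce any timing bias.

I can't say that timing accounts for the whole discrepancy, but I'm fairly confident it is the most informative thing to test. Repeat both titrations with your existing stocks, sample the same wells at 8 and 24 hours, and see whether the EC50 ratio widens before you buy anything or call the claim overstated.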